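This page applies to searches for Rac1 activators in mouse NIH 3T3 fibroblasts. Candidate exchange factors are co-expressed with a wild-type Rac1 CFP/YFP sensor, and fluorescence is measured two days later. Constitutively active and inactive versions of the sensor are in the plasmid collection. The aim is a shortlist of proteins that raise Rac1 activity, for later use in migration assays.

The emission ratio rises as sensor molecules load GTP, and it stops rising once nearly all have done so. Handling can set the starting level. Overexpressed TC10 sensor is near its ceiling in attached HEK293T cells and at baseline after trypsinization. Rac1 in fibroblasts may differ, so choose the preparation by measurement.

1. Read sensor alone and both mutants as attached monolayers and as trypsinized suspensions, because simply taking the convenient format could conceal every hit.
2. Subtract sensor-free background and calculate R as YFP/CFP. Within each format, compute (R − R_inactive)/(R_active − R_inactive) to see how much room remains.
3. If trypsinization brings sensor alone near zero, detach deliberately and screen in suspension, since GEFs show best against a low baseline. Include a known GEF to confirm that a rise is detectable.
4. Require an increase across at least three independent transfections. This establishes reproducibility, though not direct action.
5. Do not reuse a low-baseline suspension for GAPs, which would have nothing to lower. Use attached cells if they read high.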